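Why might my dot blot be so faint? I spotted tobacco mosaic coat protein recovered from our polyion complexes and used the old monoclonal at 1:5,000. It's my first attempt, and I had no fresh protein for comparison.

My first guess is that 1:5,000 is too dilute for an old antibody, though without a positive control you can't yet separate that from a sample problem. In order of likelihood:

- The antibody is weak. Try 1:500 and 1:1,000 overnight at 4 °C.
- There is too little protein. Check recovery on a Coomassie gel, looking for a band near 17.5 kDa, and aim for 100 to 500 ng per spot.
- Residual polymer is masking the protein or hindering membrane binding. Dissociate the complexes in 0.5 to 1 M NaCl, spot 1 to 2 µL on nitrocellulose, and dry fully before blocking.
- The epitope is missing. Some monoclonals recognise only assembled virus, others only free or unfolded subunits, so compare heated and unheated samples.

For the next run, spot a threefold dilution series on replicate strips, staining one with Ponceau and probing the others. Add a spot of the monoclonal itself, which should come up strongly. If it doesn't, replace the secondary or substrate, and keep azide away from HRP.

A good gel band with little Ponceau staining at the highest load suggests poor membrane binding, while good staining with little signal points to the antibody or epitope. If it stays faint, borrow some coat protein or infected leaf extract as a control and try a polyclonal against TMV.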